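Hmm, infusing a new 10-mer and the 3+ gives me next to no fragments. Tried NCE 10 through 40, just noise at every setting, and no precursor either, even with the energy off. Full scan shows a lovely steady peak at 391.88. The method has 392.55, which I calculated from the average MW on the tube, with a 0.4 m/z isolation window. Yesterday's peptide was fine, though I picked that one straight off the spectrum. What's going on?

Your isolation window is missing the main peak. It covers 392.35 to 392.75, so at best it catches a weak isotope. Set it to 391.88, widen it to 1 to 1.5 m/z, and confirm the precursor appears with the energy off before repeating the NCE ramp.

- Use monoisotopic mass for future targets. Average mass explains only about 0.25 of your 0.67 m/z gap, though, so recalculate from the sequence.
- If that doesn't give 391.88, check the certificate for a C-terminal amide (0.98 Da lighter) or a possible disulfide (2.02 Da lighter). The tube might also quote the protonated mass.
- Check that 391.88 is the first isotope and that the spacing is 0.33, confirming 3+.

If the fragments then don't match your sequence, ask the supplier.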